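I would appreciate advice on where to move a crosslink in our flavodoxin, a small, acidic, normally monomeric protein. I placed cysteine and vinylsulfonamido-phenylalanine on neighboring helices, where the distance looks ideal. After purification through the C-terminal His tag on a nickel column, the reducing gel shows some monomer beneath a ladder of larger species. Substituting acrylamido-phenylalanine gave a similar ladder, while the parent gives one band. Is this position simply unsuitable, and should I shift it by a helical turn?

Keep the position for now and change the preparation. Both variants were His-tagged and nickel-purified, a route that can give ladders with either electrophile even when the geometry is right. A new site could suffer the same fate.

First, introduce TAA immediately before the tag so that it is never translated. Since flavodoxin is acidic, capture it on an anion exchanger in low salt, around pH 6 if it remains stable and binds, and elute with a salt gradient. Pool only full-length protein. Give it a night near pH 8.5 for closure, then exchange into 50 mM potassium phosphate, pH 7.0.

Next, run it beside the parent and your tagged material. That comparison matters because the effect is known only qualitatively, from myoglobin. Look for a diminished ladder and, if the staple spans many residues, a faster monomer. With iodoacetamide, each free cysteine adds 57 Da, so allow for any native ones.

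If closure is partial, try chloroacetamido-phenylalanine at the same position. Move the site if oligomers still dominate. Otherwise, check melting temperature, flavin retention and electron transfer activity.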